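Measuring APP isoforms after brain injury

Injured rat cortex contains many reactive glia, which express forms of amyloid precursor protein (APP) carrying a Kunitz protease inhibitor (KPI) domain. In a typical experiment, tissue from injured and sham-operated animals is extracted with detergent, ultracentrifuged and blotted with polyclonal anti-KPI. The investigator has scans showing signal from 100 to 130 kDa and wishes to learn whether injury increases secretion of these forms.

Totalling this region assumes that everything in it is secreted APP (sAPP). In human cortex, however, anti-KPI can reveal a band near 100 kDa that neither sAPPα nor sAPPβ antibodies detect. It may be immature APP or APLP2, a related protein with its own KPI domain, and counting it could create or conceal an injury effect. That observation rests on one antiserum and few extracts, so the bands must be assigned afresh in rat.

Separate pooled extract on a 7.5% gel and probe with anti-KPI and a rodent-reactive, cleavage-specific sAPPα antibody in different fluorescence channels. Use parallel lanes for sAPPβ, and for any antibodies sharing a host species. Find the KPI band overlapping the upper sAPPα band, since the lower sAPPα band comes from KPI-free APP695. Measure it with a fixed-size box that ends at the intensity minimum above any 100 kDa band.

The normalised value represents pooled APP-KPI, because detergent keeps full-length APP in the supernatant despite ultracentrifugation. Increased secretion can be claimed only if the upper cleavage-specific signal also rises.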